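Standard typing of Staphylococcus aureus reads just seven conserved genes. A purchased mouse may already carry bacteria that match an experimental strain at all seven. These residents are then counted as the introduced strain, and a colonisation that failed can appear to have succeeded.

Developmental biologists meet a similar difficulty. They recognise ovarian granulosa cells by the presence of the protein Foxl2 and the absence of Sox9. In fetal mouse gonads undergoing sex reversal, a separate population expands and satisfies the same rule, inflating the count.

In both cases, a test that separates the target from familiar alternatives also admits something it was never checked against.

**Worked case**

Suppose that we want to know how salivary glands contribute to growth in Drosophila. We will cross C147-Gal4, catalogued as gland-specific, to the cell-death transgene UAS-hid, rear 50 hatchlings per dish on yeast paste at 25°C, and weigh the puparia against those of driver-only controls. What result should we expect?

A single identifier defines what is removed. Whatever else it recognises will be removed too, and the consequences will be charged to the intended target. The driver corresponds to the typing scheme or staining rule, and any other Gal4-expressing tissue to the resident bacteria or extra gonadal cells. The glands will therefore seem more important than they are.

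Analogy cannot give the size of the error, but in this system it is known. Expect no surviving larvae with C147, or with AB1, T155 or 34B, probably because vital tissues die as well.

Finer identification can correct a count, whereas an ablation needs a different driver. Use GawB-derived hsp70-Gal4 without heat shock, since it is constitutively active in larval glands. Rear at 25°C and stay below 30°C, because heat can induce it throughout the body. Supply fresh paste of roughly equal parts dry yeast and water, kept moist, and confirm gland loss with nuclear GFP before comparing weights.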